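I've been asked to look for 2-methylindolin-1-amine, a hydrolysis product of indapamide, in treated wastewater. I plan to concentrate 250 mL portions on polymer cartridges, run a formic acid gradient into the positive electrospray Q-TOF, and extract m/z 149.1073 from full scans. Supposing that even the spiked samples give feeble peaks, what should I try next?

Before I load more water, I notice that I'm sending an electron-rich molecule through a high-voltage step and expecting just one transformation. Conditions that drive one reaction often drive another in a susceptible compound, so the expected form dwindles while related ones grow. Synthetic chemists meet this when hydrochloric acid, added to remove a protecting group, also strips or replaces bromine on a very electron-rich ring, probably by reversing the bromination.

My source could be doing unrequested chemistry too. I'd blame the cartridges, or call the effluent clean, with the signal sitting at another mass.

For this amine there is a known place to look. It can appear mostly as [M+H−2H]⁺, probably from oxidation in the spray, although solution oxidation isn't excluded. So my first move is to re-extract the same files at 147.0917 ±0.003, keeping 149.1073 as support that I won't demand near the detection limit. I can't say how much I'll gain until I compare the two in spiked effluent.

Protonated 2-methylindol-1-amine, the oxidised degradant, has that same formula, so I'll inject fresh standards of both and count only a peak at the aminoindoline's retention time.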